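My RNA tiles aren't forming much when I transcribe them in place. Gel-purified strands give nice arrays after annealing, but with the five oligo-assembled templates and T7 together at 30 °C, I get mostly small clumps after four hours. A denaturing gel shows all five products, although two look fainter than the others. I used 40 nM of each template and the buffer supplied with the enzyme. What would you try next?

I'd fix the strand ratio first, because two scarce strands leave incomplete tiles that cap growth.

1. Compare the bands with your purified strands, since staining varies. Raise the weak templates two- to fourfold and lower the others, keeping the total near 200 nM.
2. Check the magnesium. Supplied buffers often contain only 6 mM, much of it bound by NTPs, so try 5, 10 and 15 mM above total NTP.
3. Anneal a finished, DNase-treated reaction in your usual assembly buffer. If arrays appear, suspect folding traps or the buffer, and try 37 °C with less polymerase. If they appear only after adding the two purified strands, it's the ratio.

If neither works, look for truncated or extended transcripts. Should only annealing succeed, try seeding with fragments of preformed arrays.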